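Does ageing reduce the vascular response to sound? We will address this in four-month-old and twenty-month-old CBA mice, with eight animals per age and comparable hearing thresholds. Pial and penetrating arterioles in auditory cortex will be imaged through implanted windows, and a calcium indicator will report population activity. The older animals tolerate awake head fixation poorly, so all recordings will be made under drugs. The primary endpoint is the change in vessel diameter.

The drug regimen matters most to this endpoint. Chlorprothixene, although common in calcium imaging, can suppress arteriolar dilation almost completely, and prolonging the sound does not help. Wide-field calcium activity stays close to normal and so gives no warning. If young vessels hardly respond, an age effect cannot be seen.

1. Every mouse will receive a short induction followed by about 1% isoflurane. Chlorprothixene premedication is prohibited because its vascular action may carry over. This isoflurane level slows dilation while sustaining or amplifying it. We will stay below about 1.5%, past which responses are reported to decline.
2. Acquisition will begin only after resting diameter has stopped drifting.
3. Intrinsic imaging at two wavelengths will identify the sound-responsive region and tell arteries from veins.
4. The age groups will be matched for vessel width and depth. Isoflurane most delays arteries wider than 50 µm, and deeper segments can respond earlier.
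5. The stimulus will be 80 dB white noise lasting 2 seconds, interleaved with silent trials.
6. Pilot traces under the same anaesthesia will determine the search window and trial spacing, as awake timings could miss the peak.
7. For each vessel's mean trace, we will compute 100 × (peak diameter − baseline diameter) / baseline diameter and record baseline diameter, onset time and peak time. Ages will be compared with the mouse as the unit.

Support for this regimen is narrow, and other laboratories report mixed outcomes, so we will test it at both ages first. Young mice must show dilation well outside the silent-trial range, and periodic sounds should produce a vascular spectral peak at their repetition frequency. Wide, poorly responsive vessels will prompt a check for excess isoflurane. Diminished spontaneous fluctuations with preserved calcium signals will point to vascular drug suppression.

Because isoflurane dampens neuronal cell body responses and loosens coupling, the results will not be presented as normal awake physiology.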